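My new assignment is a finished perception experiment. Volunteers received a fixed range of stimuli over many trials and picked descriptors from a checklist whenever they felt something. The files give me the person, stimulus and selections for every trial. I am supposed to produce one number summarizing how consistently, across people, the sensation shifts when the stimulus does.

My instinct is to correlate descriptor frequencies, but two people could switch at exactly the same stimulus using entirely different words. They would look unrelated. Removing baselines only shifts each column, so the mismatch would remain. Instead, I'll turn each person's perceived trials into descriptor proportions and measure the Euclidean distance between every two stimuli within that person. Those distances don't depend on which words moved. Keeping each pair once, without self-distances, I'll compute Pearson correlations between people. Their mean is my number, and it measures agreement about relative similarity.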